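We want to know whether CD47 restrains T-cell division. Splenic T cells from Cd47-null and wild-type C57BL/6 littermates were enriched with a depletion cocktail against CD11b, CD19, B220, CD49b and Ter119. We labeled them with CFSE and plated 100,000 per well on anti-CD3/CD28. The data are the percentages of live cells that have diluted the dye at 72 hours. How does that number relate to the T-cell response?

Start with what enters the well. Depletion keeps whatever its antibodies miss, including immature NK cells lacking CD49b, CD11b and B220. CD47-deficient spleens contain more of these.

With CD3+ fraction p, plating N cells delivers pN T cells. Seeding 100,000 T cells therefore requires 100,000/p live cells.

During culture the NK cells also divide, probably using T-cell IL-2, and knockout NK cells divide more. If contaminants form fraction f at harvest, and T and C are the divided fractions of T cells and contaminants, then:

Ungated divided fraction = (1 − f) × T + f × C.

Because genotype can change both f and C, this number can shift while T stays constant. Recovering T takes two measurements in both genotypes:

1. Before labeling, stain for viability, CD3, CD4, CD8 and NK1.1. Record p and the CD3−CD4−CD8−NK1.1+ percentage.
2. Restain at harvest and read CFSE within NK1.1-negative CD4+ and CD8+ cells, since stimulation lowers CD3.

The error's size is not established, so compare your gated and ungated values. The equation omits effects on neighboring cells, so confirm any difference with sorted T cells.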